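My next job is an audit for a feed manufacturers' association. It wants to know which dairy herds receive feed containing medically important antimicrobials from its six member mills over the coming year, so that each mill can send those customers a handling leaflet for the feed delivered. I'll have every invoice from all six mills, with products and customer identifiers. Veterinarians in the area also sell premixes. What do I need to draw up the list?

The words that matter are "from its six member mills". If I were listing herds that obtain these drugs by any route, invoices could leave me short even with interviews agreeing, because premixes sold by veterinarians never pass through a mill. I would then need the practices' prescriptions and sales.

Here, though, a herd supplied only by its veterinarian doesn't belong on the list. The invoices record exactly the deliveries I'm asked about. I'll filter them for medically important ingredients, merge duplicate customers and report the result as the herds supplied by these mills.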